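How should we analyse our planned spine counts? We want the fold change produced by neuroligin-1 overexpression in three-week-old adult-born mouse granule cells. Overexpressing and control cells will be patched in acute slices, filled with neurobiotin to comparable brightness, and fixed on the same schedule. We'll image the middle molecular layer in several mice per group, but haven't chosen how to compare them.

Unequal visibility of thin spines is the obvious concern, but you have one label at similar brightness throughout.

Your measurement does follow rough treatment of live cells, which can change their structure. Unlike sliced CA1, which gains spines, these young neurons can show densities about 45% below perfusion-fixed values despite excellent fills, perhaps because spines retract. To spoil a fold change, though, that shortfall must affect the groups unequally, as when filled cells are set against perfused ones.

Your groups share one preparation, and the proportional drop appears similar with and without extra neuroligin-1. The ordinary analysis is therefore appropriate. Divide spine counts by dendritic length, average within each mouse, and report the overexpressing-to-control ratio with its confidence interval, applying no correction.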